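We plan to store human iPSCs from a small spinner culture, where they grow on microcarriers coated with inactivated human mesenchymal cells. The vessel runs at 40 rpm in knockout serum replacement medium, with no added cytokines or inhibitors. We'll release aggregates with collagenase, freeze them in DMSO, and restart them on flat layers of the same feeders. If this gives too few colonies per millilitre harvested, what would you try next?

Your method is designed to keep each piece alive, while your goal is the total recovered from a given harvest. Those can pull apart. Where the environment lets even a small share of isolated units grow, dividing the material finely may win despite heavy losses. Your aggregates might be tying up cells that could each start a colony, and you might wrongly decide that stirred culture produces cells unfit for freezing.

In ordinary plates on these feeders without added bFGF, freezing Accutase single cells gives more colonies than freezing collagenase clumps, with no ROCK inhibitor. Numbers and more even DMSO penetration probably explain it. Adding bFGF suppresses single-cell recovery there, so it would be a poor first remedy. Cells grown on stirred carriers may respond differently, which makes this a lead to test.

Take two equal samples from the vessel and process one as planned. Rinse the other with PBS, incubate in Accutase at 37°C until it disperses, dilute, and strain out carriers and aggregates. Spin for five minutes at 200 × g, and freeze both alike. Thaw each into triplicate feeder wells without bFGF. Around day 12, count undifferentiated, alkaline phosphatase-positive colonies and divide by the harvest volume represented in each well. Switch to single cells if they yield more and retain normal markers and karyotype.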